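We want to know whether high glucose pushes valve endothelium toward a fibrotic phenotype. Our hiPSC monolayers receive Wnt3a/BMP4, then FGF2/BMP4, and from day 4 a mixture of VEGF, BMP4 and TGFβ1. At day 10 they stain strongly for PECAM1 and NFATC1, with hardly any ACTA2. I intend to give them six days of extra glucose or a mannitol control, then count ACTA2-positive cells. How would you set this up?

Change the specification first. Despite that staining, your mannitol wells could become mesenchymal by day 16 and conceal a glucose effect, probably because BMP4 and TGFβ1 promote the transition themselves. Unless you have shown these cells stay stable, remake them using E6 with 100 ng/mL VEGF as the only specification factor from days 4 to 10. Continue that dose in both the glucose and mannitol arms. Experience varies among labs, so verify that day-16 controls retain PECAM1, nuclear NFATC1 and cobblestone morphology before interpreting any glucose response.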